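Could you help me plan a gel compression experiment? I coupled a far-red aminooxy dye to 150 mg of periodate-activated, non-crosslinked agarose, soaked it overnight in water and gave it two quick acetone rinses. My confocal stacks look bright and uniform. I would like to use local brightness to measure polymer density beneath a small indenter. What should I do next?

Remove the unbound dye first, because that washing could leave nearly all your signal unattached to polymer. Dissolve the batch fully in 20 mL DMSO, add acetone until precipitation stops, filter and soak overnight in 200 mL acetone. Rinse, dry and recast it.

Your dye may behave differently from the few examined, and clear rinses cannot settle that. Photobleach several spots inside the gel, watching one for 1–2 hours, alongside some unpurified gel. Free dye refills the spots, so begin indenting only when the purified gel's spots stay dark. Otherwise, repeat the purification.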